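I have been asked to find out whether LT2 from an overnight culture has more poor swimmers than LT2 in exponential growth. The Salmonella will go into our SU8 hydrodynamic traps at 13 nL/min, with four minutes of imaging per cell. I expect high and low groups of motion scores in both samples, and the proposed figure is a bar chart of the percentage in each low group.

What would a taller bar mean? It could be more cells that never get going, or the same capable cells spending longer quiet. LT2 alternates between strong and weak motion in these traps, and one score per cell blurs the two cases. More overnight cultures won't unblur them.

So I need time courses. After clipping entry and exit, I'll compute M(t) as the intensity standard deviation in a sliding 5-second window divided by that of an empty trap. I'll plot it for the low group in both samples, without first removing cells that look nonmotile, since stopped controls overlap that group. If many traces reach the high level, the proposed bars overstate poor swimmers.

In that case I'll try fitting two Gaussians to the pooled windows, cells weighted equally, with a threshold where the weighted curves cross. Being below it in over 90% of windows will be my starting definition of staying slow, though this isn't established as more accurate. If that fraction keeps dropping in longer movies, it is an upper bound.

The figure gets two panels, time spent slow and cells staying slow, both labelled with the four-minute duration.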